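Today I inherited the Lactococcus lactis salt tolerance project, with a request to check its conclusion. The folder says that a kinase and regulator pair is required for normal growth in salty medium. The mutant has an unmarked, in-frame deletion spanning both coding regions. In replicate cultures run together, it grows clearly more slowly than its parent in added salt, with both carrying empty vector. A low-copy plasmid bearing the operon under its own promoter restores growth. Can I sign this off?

I would hesitate if the claim rested on separate kinase and regulator knockouts. Each would retain a lone protein that might itself slow growth, and complementation could not rule that out. This deletion takes out both genes, however, so neither protein remains to interfere. The ordinary reading holds, because removing the system impairs growth and putting it back repairs the defect, with vector effects controlled. I need no further strains. I will sign off on the system being required for normal growth at the salt concentration tested.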